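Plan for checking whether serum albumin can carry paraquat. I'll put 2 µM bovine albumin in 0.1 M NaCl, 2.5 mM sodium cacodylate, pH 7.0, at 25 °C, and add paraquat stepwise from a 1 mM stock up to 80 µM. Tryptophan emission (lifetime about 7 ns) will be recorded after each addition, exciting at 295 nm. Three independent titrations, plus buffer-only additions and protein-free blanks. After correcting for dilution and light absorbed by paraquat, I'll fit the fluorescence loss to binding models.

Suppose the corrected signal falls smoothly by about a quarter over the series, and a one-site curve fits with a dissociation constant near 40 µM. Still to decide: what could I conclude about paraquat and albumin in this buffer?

The obvious reading is that paraquat binds albumin with modest affinity and quenches a tryptophan when it does. With a dissociation constant of 40 µM, the site would be about two-thirds occupied at my last addition, implying a fluorescence loss of roughly 37% at saturation. At only 2 µM protein, free and added paraquat are nearly equal.

What could undo this is free paraquat quenching the excited tryptophan by collision, which would also give a smooth decline. The lifetime lets me put a ceiling on that. A diffusion-limited rate constant is roughly 10¹⁰ per molar per second. Multiplying by 7 ns and 80 µM gives about 0.006, or a loss of around 0.6%. Losing a quarter of the signal would need a rate constant near 6 × 10¹¹, about sixty times that limit. Attraction between the dication and negatively charged albumin could speed encounters somewhat, but nowhere near enough in 0.1 M salt. Collisions are therefore negligible, and dilution and absorption are already corrected for.

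The binding interpretation holds. I could conclude that paraquat forms a complex with bovine albumin in this buffer at 25 °C, with an apparent dissociation constant of about 40 µM and a curve consistent with one site. I'll quote it as approximate, with the spread across the three titrations, since the series ends at twice that value. Albumin can carry paraquat under these conditions, as a fairly loosely held ligand.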